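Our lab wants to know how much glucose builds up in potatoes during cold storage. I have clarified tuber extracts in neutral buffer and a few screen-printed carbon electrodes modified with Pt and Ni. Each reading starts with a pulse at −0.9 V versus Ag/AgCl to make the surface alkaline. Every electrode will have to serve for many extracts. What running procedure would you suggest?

End every reading with a gentle negative hold, or later extracts will tend to read low. Nickel is your glucose catalyst, and its oxidized form probably traps gluconate. Borrowing platinum's oxidative cleaning is therefore a poor bet, as even 0 to +0.2 V harms reuse. The −0.9 V pulse will not preserve the response either.

1. In still solution, pulse for 20 s, then immediately cycle from 0 to +0.8 V and back at 50 mV/s.
2. **Apply −0.2 V for 60 s before removing the extract.**
3. Break in each electrode with five such cycles in fresh buffer.
4. Calibrate using |anodic current near +0.7 V / cathodic current near +0.5 V|, and dilute extracts into the linear range you find.
5. Check blanks and spike recovery, and test an ascorbate control because tubers contain it.

The best hold may differ on your electrodes. Run your top standard repeatedly on separate strips, without a hold and with holds around −0.2 V, and choose the least drift. Include raw currents, which reveal losses the ratio hides.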